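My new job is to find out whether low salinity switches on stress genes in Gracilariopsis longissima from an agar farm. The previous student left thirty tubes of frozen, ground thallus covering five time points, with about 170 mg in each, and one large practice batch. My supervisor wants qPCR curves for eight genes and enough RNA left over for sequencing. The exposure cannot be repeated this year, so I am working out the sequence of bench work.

Those curves depend on one good extraction per tube. With so much agar, my instinct is CTAB and lithium chloride, but that mainly pays off in phenolic-rich browns. For an agar-producing red, I would probably lose three quarters or more of what quick guanidine lysis and a silica column could recover. Poorer integrity could also distort my expression estimates.

So I will vortex each frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride with 20 mM each of MES and EDTA, then clear it at 15,000 g for five minutes at room temperature. The supernatant goes onto the column with an equal volume of absolute ethanol. Loading and washing take one-minute spins at 8,000 g: one wash with 400 µL of 3 M sodium acetate, then two with 500 µL of 70% ethanol. After five minutes of drying at 13,000 g, I will elute in 20 µL of water and use DNase.

Evidence across species is thin, so three practice extractions must first show adequate yield and a 28S/18S ratio of at least 1.0.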